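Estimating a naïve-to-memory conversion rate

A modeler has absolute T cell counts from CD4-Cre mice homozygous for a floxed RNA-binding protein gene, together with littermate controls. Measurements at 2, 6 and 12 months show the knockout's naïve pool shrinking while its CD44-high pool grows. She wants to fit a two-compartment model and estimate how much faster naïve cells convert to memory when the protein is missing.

The fit requires counts of mutant cells, so we must derive those first.

Let a fraction e of cells leave the thymus undeleted, typically below 0.01. If each contributes W cells to a later subset, while each mutant contributes M, the undeleted share is

E = eW / [eW + (1 − e)M].

When mutants dwindle and divide poorly, M falls. The resulting lymphopenia drives intact cells to expand and become CD44-high, raising W. Thus E can approach one without any mutant converting, and a fit to raw counts would mistake replacement for conversion.

Because W and M vary with subset, lineage and age, E must be measured in each. Neither youth nor a normal CD44-high frequency guarantees that it is small. The essential step is therefore to sort naïve, CD62L−CD44+ and CD62L+CD44+ cells from both CD4 and CD8 lineages at each age, and identify floxed and deleted alleles by genomic PCR.

For mixtures, use qPCR. Define ΔCt as the floxed exon's Ct minus that of an unaffected locus, and subtract the ΔCt of Cre-negative floxed cells to obtain ΔΔCt. Since each cycle doubles the product, the retained allele fraction is

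r = 2^(−ΔΔCt).

If fractions a and b of cells retain one and two copies, then r = a/2 + b and E = a + b. Hence r ≤ E ≤ min(2r, 1). A hemizygous gene would give E = r. A subset of N cells contains N(1 − E) mutants, and both bounds should enter the model.

Constrain the other rates in young, verifiably deleted cells. A 14-day BrdU pulse and 60-day chase help distinguish production from persistence. Dye-labeled naïve cells placed in Rag-deficient hosts reveal homing at day 2 and division at days 4 to 7.

If E is near one, report mutant loss with compensatory outgrowth, which yields no conversion rate and leaves survival versus proliferation unresolved. If E is near zero, allow both conversion and homeostatic expansion in the fit. Studying true memory requires inducible deletion after a primary response.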